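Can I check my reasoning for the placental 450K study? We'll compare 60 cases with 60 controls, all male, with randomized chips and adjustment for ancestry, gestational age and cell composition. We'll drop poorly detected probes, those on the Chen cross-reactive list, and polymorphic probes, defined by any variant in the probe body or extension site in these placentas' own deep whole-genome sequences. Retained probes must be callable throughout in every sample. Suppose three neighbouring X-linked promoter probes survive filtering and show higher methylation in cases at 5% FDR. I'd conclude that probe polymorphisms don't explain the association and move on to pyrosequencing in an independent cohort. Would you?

A polymorphism distorts a 450K measurement by altering the target CpG, the extension base or hybridization along the 50-base probe. Three probes therefore present only about 150 bases where such a variant could act, and you will have read all of them in all 120 placentas. Agreement between neighbours would be weak protection alone, since they can share a variant or haplotype. Your filter is much stronger, because it removes even the rare and ancestry-specific variants that a population catalogue could miss.

The male X has about half the autosomal sequencing depth, so a 30-fold genome would give roughly 15 reads there. But a hemizygous variant appears in essentially every read, giving about as much support as an autosomal heterozygote with less ambiguity. Requiring callability throughout in every sample also prevents a coverage gap or deletion from passing as reference sequence. Low-level placental mosaicism could escape calling, but a variant in 5% of one placenta's cells would move a 60-sample mean by something like a tenth of a percentage point. It would have to recur across many cases, and affect all three probes, to matter. Variants carried only in traces of maternal DNA are likewise heavily diluted.

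The remaining possibilities lie outside the claim you are making. A variant beyond the probes could influence promoter methylation, but that would be a real methylation difference with a genetic cause. Differences in cell mixture, including maternal cells with an inactive X, would concern which cells carry the methylation, and would not make it a probe polymorphism artefact. Known cross-reactive probes are removed, randomization protects against chip effects, and an all-male design avoids an imbalance in fetal X inactivation. A discovery at 5% FDR can still be a chance finding, which is exactly what new samples measured with different chemistry will test.

Yes, I would conclude that probe polymorphisms do not plausibly explain the association, and move on to pyrosequencing in the independent cohort.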